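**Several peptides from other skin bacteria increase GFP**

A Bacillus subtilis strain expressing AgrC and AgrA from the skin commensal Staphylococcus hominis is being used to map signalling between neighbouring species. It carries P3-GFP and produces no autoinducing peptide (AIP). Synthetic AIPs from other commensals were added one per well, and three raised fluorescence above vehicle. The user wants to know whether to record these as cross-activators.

Retest all three in the presence of cognate AIP, and compare with cognate AIP alone. Pilot 1 µM candidate against 200 nM cognate, doses borrowed from S. epidermidis receivers. If a peptide now lowers the signal, record it as a partial agonist in this strain and a possible native inhibitor.

**Likely cause.** Moving AgrC into B. subtilis can make an inhibitory AIP look stimulatory. S. aureus AIP-III, for example, blocks AgrC-I natively but gives around 70% of the cognate response in this host. The mechanism is unproven, and you will have to check whether the S. hominis receptor behaves similarly by running any known inhibitors alone.

**Also check the range.** Compare blank-corrected fluorescence per OD600 in uninduced cells and in induced cells given vehicle or saturating cognate AIP. Basal AgrA activity can hold the maximum to about twice vehicle. An AgrA-only strain reveals this background, and less inducer may help, provided growth and inhibitor responses hold up.

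**Before reporting.** Titrate each peptide in an S. hominis reporter, because both the sign and the strength of an effect can differ between hosts.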